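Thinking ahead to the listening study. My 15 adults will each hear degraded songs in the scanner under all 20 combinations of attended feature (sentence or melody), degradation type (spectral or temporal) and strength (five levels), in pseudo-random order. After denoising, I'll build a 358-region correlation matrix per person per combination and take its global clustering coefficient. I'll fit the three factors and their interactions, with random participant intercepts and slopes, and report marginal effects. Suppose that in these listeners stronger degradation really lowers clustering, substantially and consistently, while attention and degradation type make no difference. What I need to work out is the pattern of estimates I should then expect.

My first question is whether the model could confuse strength with the other factors. That would require the predictors to be correlated, but every listener receives all 20 combinations, so each strength occurs equally with each task and degradation type. With centred strength and sum-coded factors, the main effects and interactions are orthogonal. A few lost trials would barely disturb this, and it would take heavy, condition-specific loss to make separation difficult.

Next I ask what else differs between the matrices being compared. Stable differences in anatomy or baseline clustering are absorbed by participant intercepts, while pseudo-random order spreads drift and fatigue across conditions. Clustering estimated from short time series is biased, and that bias cancels only to the extent that usable duration and noise are similar. If people moved much more during strongly degraded songs, the slope could be distorted. I'd compare motion and retained volumes across conditions, but nothing here suggests an imbalance big enough to erase a substantial, consistent effect. Shared measurement noise might compress the slope, but it wouldn't create attention or type effects.

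I'd therefore expect a clearly negative marginal effect of strength, with an interval excluding zero and predicted clustering falling across the five levels. Attention, degradation type and all the interactions should have estimates near zero, with intervals usually including it. The four attention-by-type curves should decline roughly in parallel and nearly overlap, although the decline needn't be linear. Participants may differ considerably in baseline, but their strength slopes should be mostly negative and similar. If the model estimates some random-slope variances at zero, that would be unsurprising with such consistent effects.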